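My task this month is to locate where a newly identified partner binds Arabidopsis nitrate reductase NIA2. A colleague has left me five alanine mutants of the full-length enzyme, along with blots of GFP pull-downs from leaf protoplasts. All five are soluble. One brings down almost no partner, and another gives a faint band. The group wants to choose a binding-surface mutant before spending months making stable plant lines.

These bands come from bait that spent hours among active kinases before lysis, so each reflects both the binding surface and the enzyme's regulatory state. Phosphorylation of NIA2 at S534 allows 14-3-3 proteins to inhibit it. If a substitution raises that phosphorylation, I could lose the partner with the contact intact, and solubility would look fine. I don't know that this happens in NIA2. The evidence for such effects is thin, so I need to test it.

After checking our clone's numbering, I'll assemble twelve constructs: wild type, S534A, five singles and five doubles carrying S534A. I'll precipitate them side by side and probe for bait, partner and phospho-S534, with S534A as the antibody's negative control. Partner and phosphorylation signals get divided by bait. Wild type is the reference for singles, but doubles need S534A, which might itself bind better.

Higher phosphorylation with rescue in the double would point to regulation, while partial rescue would leave both roles open. For the plant lines, I want a mutant that fails on both backgrounds and passes a folding check.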